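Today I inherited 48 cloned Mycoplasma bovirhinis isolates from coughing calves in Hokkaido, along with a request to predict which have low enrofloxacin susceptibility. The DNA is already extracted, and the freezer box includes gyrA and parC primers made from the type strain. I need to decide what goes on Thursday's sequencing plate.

Ordinarily I would sequence those two products, but that could hide half the mutants. Japanese isolates commonly also carry the divergent homolog parC′, which may hold the only Ser80 change while parC reads perfectly normal. I will locate it in field genomes, design primers against its distinctive flanks, and amplify all three genes separately from every isolate. My low-susceptibility call requires altered GyrA Ser83 plus altered Ser80 in either homolog (Escherichia coli numbering). Since the link is only an association, I will check some calls against minimum inhibitory concentrations.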